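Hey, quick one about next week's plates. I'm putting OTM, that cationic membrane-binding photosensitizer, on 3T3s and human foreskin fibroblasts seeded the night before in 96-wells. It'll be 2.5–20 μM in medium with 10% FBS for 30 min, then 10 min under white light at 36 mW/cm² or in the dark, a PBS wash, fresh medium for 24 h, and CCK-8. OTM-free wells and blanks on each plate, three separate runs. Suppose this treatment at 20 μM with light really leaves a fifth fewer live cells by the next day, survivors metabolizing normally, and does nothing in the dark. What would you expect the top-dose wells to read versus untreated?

Let's start with what CCK-8 measures. Live cells reduce WST-8 to a formazan that we read at 450 nm, so if the survivors metabolize normally, the blank-subtracted signal follows live cell number. We then need to ask whether anything here breaks that proportion.

We might worry that washing after only 40 minutes hides toxicity that would develop with longer contact. A cationic membrane binder could well be harsher over a full day, but that would be a different treatment. Here the light arrives while OTM is present, the damage has 24 hours to play out, and the loss of a fifth is already the outcome of this schedule, wash included. The short exposure limits what we can say about prolonged contact, but it doesn't shift this reading.

Could OTM left in the membranes add its own absorbance, which OTM-free blanks would miss? If we assume a rough extinction coefficient of 30,000 per molar per centimeter at 450 nm and a 0.3 cm path, the entire 20 μM dose would give about 0.18. After loading in serum, a wash and a medium change, we should have only a fraction of that. Retaining a tenth would add about 0.02, or two percentage points on a control signal near 1. We would need essentially the whole dose to stay behind to erase the drop, and the dark OTM wells would reveal that by reading high.

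So, with color development kept in the usual linear range, we expect the illuminated 20 μM wells to read about 80% of untreated after blank subtraction, and the dark 20 μM wells about 100%, in both cell types. For example, if untreated wells read 1.10 and blanks 0.10, the top dose should read about 0.90 with light and 1.10 in the dark.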